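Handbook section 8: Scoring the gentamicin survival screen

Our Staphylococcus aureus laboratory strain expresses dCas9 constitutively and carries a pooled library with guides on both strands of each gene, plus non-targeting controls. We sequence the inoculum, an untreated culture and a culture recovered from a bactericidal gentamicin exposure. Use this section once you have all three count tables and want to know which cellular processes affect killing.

1. Separate guides by strand, because coding-strand binders repress strongly and template-strand binders mildly.
2. Find essential genes whose strong guides vanished untreated, since ordinary scoring misses them.
3. Score their template-strand guides as partial loss-of-function alleles, averaging log2(treated/untreated) frequencies per gene. These cells persist yet can show phenotypes.
4. Compare against non-targeting guides only, because template-strand guides would bias the null.
5. Plot ribosomal template-strand guides together. Expect a positive shift, since reduced translation protects cells.
6. Mark flat genes inconclusive, because repression may be insufficient.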